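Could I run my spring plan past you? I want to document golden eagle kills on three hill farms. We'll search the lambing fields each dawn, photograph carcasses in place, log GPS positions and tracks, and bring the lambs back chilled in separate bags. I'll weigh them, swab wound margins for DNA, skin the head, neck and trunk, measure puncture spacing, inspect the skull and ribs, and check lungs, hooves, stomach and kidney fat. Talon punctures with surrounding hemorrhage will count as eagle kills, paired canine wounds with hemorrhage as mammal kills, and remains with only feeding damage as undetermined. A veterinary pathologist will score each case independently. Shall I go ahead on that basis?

The main way to overcount eagle kills is to mistake scavenging for predation, since eagles readily feed on lambs that are already dead. Your criteria address that directly. Hemorrhage around punctures indicates circulation at the time of injury, and skinning exposes wounds and bruising that fleece conceals. Birth trauma can also bruise the head and ribs, but it would not normally produce bleeding centered on talon punctures.

Confusing talons with teeth is another possibility, particularly when a fox kills a lamb and an eagle feeds afterward. Puncture spacing, skull and rib damage, tracks and independent scoring together give reasonable protection. DNA could come from a scavenger, but your classification rests on the wounds, and separate bags limit transfer between carcasses. If white-tailed eagles also visit these farms, the swabs provide a way to help distinguish the species.

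An eagle might also take a lamb that was already dying. That is still a kill, and the lungs, hooves, stomach and kidney fat will show whether the lamb had breathed, walked, fed and retained its reserves. You can therefore describe its condition separately from its cause of death.

Finally, eagle and mammal kills may not be equally recoverable, because lambs can be carried off, cached or eaten past recognition. Dawn searches reduce those losses, and your undetermined category avoids forcing a diagnosis. Unequal recovery would matter if you were estimating total losses or ranking predators, but your aim is to document eagle kills, and missing carcasses do not weaken the cases you confirm.

Yes, go ahead as planned. I am fairly confident that these criteria carry little risk of false eagle kills, and that they will give you a defensible minimum count for the three farms.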